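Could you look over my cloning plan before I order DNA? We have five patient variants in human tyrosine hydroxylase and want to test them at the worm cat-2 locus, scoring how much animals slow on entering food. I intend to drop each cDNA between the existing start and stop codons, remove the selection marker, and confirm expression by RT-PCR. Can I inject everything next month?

Order only the reference and a matched null for now. Your design can yield a correct transcript yet no rescue, even from a protein capable of substituting at single copy. Borrow the full layout that works for PTEN at daf-18: native promoter, GFP::T2A, human cDNA, then unc-54 3′ UTR, with the selection cassette staying downstream. We don't know which element matters or whether this transfers to cat-2, so first measure slowing alongside wild type. Once the reference clearly separates from the null, build all five variants in that same layout.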